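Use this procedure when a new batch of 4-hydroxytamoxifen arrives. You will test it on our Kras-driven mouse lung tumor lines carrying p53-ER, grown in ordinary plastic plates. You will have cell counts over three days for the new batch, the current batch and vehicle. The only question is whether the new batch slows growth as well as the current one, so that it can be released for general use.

1. Confirm that growth is the endpoint. Extra culture formats matter when someone wants to conclude that p53 arrests without killing, since these lines can show apoptosis in Matrigel that goes undetected on plastic. Labs differ on this, so such a claim calls for checking your own cells in both formats, with floating cells counted. A batch test makes no claim about death.
2. Seed ordinary monolayers at equal, low density. Plastic reveals slowed proliferation in null, R172H and R270H lines alike, and sparse seeding keeps the controls from becoming confluent.
3. Add each batch at 100 nM, with matched vehicle wells. This makes the batch the only difference between treated cultures.
4. Treat cells lacking p53-ER as well, so that a toxic batch is not mistaken for a potent one.
5. Count daily and express growth relative to vehicle, which allows for differences in baseline growth between lines.
6. Release the batch if it slows the p53-ER lines as much as the current stock and spares the control cells. The monolayer result is sufficient.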